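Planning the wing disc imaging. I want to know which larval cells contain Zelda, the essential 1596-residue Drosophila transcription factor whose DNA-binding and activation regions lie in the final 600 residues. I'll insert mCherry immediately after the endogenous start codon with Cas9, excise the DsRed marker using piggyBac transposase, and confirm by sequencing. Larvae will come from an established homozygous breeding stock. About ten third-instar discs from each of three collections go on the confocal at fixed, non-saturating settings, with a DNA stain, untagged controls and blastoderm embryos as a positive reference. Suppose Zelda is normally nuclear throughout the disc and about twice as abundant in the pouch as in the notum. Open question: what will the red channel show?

If your images misled you despite good controls, one explanation would be that the tag had compromised Zelda, since correct sequence and bright embryos don't prove function. But Zelda is essential, and your homozygous stock breeds with no untagged allele to support it. Serious impairment is therefore unlikely, particularly with the tag so far from the DNA-binding and activation regions. A subtle defect would hardly redraw the disc pattern.

The other possibility is that cleavage or a downstream start produces a functional, untagged C-terminal fragment, keeping the flies healthy while mCherry reports something else. To distort your result, that would have to be extensive or differ between pouch and notum, and nothing here suggests either. Freed mCherry would also tend to spread through the cytoplasm, which you would notice.

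You should see red nuclei throughout the disc, overlapping the DNA stain, with the pouch roughly twice as bright as the notum after subtracting the untagged background. The signal may be dimmer than in blastoderm embryos, and mCherry maturation may shift the ratio slightly if turnover differs between regions. Measure mean intensity within nuclei at comparable depths, because the densely stacked pouch nuclei would exaggerate the difference in a projection.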